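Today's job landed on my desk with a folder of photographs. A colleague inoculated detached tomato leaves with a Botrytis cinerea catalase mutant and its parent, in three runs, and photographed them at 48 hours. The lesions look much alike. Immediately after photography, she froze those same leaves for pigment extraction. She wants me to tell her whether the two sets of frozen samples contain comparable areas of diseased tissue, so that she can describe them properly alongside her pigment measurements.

A detoxification mutant that looks normal on detached tomato makes me pause, because that tissue can hide defects seen on attached leaves of other plants. If she were asking whether the fungus needs this catalase for virulence, I would want several hosts inoculated in parallel and a test of strain × host.

However, the leaves in the photographs are the very leaves in her freezer. She needs to know how much of them was diseased, and the pictures measure that directly. Nothing that happened on bean or Arabidopsis could alter the contents of those tubes, so I'll do the routine analysis.

I'll code the images to hide the strain, calibrate the scale and trace each lesion and leaf outline. Then I'll estimate the difference between strains in diseased area and diseased fraction, accounting for run and plant. I'll give confidence intervals, because a nonsignificant test alone would not establish similarity. If those intervals fall within the difference she can tolerate, she can describe the samples as comparably diseased and start extracting.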